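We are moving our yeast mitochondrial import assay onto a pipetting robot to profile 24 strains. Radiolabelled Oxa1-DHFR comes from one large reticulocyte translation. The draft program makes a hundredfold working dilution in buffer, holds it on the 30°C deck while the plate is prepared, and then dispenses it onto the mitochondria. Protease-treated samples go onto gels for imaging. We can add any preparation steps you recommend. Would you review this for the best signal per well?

Your working dilution leaves Oxa1-DHFR warm and dilute with no mitochondria to enter. Under those conditions it can aggregate within about ten minutes, so the wells may receive little importable protein.

Reverse the order. Have the robot dispense mitochondria into import buffer with 2 mM ATP and 2 mM NADH, warm them for ten minutes at 30°C, then deliver neat lysate and mix each well immediately. Try 1% by volume first and increase it as needed.

Avoid substituting a stock made by ammonium sulfate precipitation and resuspension in urea. Although that unfolds DHFR, it can depress import with this strong presequence, probably because bound targeting factors are lost. One such factor, TOMM34, discourages aggregation and promotes uptake partly through Tom70.

If the robot cannot manage without predilution, include purified TOMM34 at 3 mg/ml. Do not count on serum albumin to replace it. Plate handling needs its own check, so compare the first and last wells using identical mitochondria. To detect aggregates, centrifuge diluted precursor alone for 15 minutes at 30,000g.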